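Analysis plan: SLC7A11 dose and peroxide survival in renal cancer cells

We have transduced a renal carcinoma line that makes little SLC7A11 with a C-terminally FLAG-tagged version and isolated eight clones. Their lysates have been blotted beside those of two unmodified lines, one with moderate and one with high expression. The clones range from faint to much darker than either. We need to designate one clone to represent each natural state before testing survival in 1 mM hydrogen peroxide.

The clones make SLC7A11 from a transgene, whereas the references make their own. Added SLC7A11 tends to deliver less uptake per unit of protein, even at moderate expression, probably because it competes with other transporters for SLC3A2 to reach the surface. Clones will therefore be designated by cystine uptake.

1. We will assay unstressed clones, parental cells and references together in 12-well plates, using 5 µM cystine and 0.04 µCi of [14C]cystine per well. Incubations will stay within the linear range, with erastin controlling for specificity.
2. Fold uptake will be background-corrected counts per cell divided by the parental value.
3. The clone nearest each reference in uptake will represent it. We expect its band to be darker and will not exclude it for that.
4. We will check each clone's peroxide response against its reference, because moderate uptake can protect while high uptake can increase death.

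Evidence for the mismatch comes from few tagged lines, so no fixed correction will be applied. We will estimate ours by comparing uptake per milligram of cell protein with normalised band intensity.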